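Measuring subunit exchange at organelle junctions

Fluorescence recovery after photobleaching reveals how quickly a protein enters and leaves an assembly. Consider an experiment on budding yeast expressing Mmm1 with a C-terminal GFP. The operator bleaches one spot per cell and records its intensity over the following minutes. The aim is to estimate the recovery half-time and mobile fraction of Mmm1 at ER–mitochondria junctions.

The usual first choice of target is a bright, isolated spot, because it is easy to bleach cleanly. Such a spot need not be a junction. In approximately a quarter of cells, this ER-anchored fusion also collects at sites with neither a mitochondrion nor detectable ERMES partners. Respiratory growth and average spot numbers may remain normal. When each curve comes from one spot, however, a mistaken target makes the entire curve irrelevant to junctions.

Verify targets before bleaching. Add a mitochondrial matrix marker and, ideally, tag endogenous Mdm12 or Mdm34 at its C terminus in a third colour. Collect a stack through the cell at intervals of 0.2–0.3 µm. Select Mmm1 spots that abut the matrix signal within an optical section and coincide with the partner, then confirm that they stay associated during recovery. Neither brightness nor stability is a validated substitute.

Report the share of spots rejected and of cells containing them, since the frequency is poorly established across strains. Curves recorded with GFP alone should be described as recovery at Mmm1 foci.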